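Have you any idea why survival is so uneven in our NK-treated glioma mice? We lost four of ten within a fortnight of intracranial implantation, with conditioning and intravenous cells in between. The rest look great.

My first suspect is the conditioning, coming so soon after surgery. Marrow and gut toxicity typically kill within that fortnight, while survivors recover well. NSG and other scid mice are especially radiosensitive, and the smallest often go first.

Timing is the quickest way to separate the causes. Weight loss and pallor one to two weeks after conditioning suggest marrow failure or resulting infection. Deaths within about three days of implantation suggest bleeding or swelling, so inject 2 to 3 microlitres over several minutes and withdraw slowly. Collapse within hours of infusion suggests clumps, so filter the cells and inject slowly. Later neurological signs or a domed head suggest fast tumour growth or ventricular seeding, so check cell dose and coordinates.

If these are irradiated IL-15 mice, weight loss one to two days after infusion could be a reaction to NK cells still activated from expansion. Washing them and withholding all cytokines for the last two days may prevent it. Results vary between labs, so pilot against unrested cells, checking weights and engraftment.

Similar losses in conditioned controls without NK cells would clear the infusion. Check for clustering by cage too, and ask the vet to examine brain, lungs and sternal marrow from any further casualty.

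Next time, I'd omit conditioning if the mice are NSG or similar with IL-15 support. If you need irradiation, pilot about 1 Gy (0.9 Gy for NOG-IL-15) at least a week after surgery, with mash and daily weights. Randomise on tumour imaging before treatment, and keep these four deaths in your analysis, since the healthy six alone can't demonstrate efficacy.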